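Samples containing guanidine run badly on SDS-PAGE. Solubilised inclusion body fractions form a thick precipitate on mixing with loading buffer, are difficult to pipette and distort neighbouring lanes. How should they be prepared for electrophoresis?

Remove the guanidine before adding loading buffer, because it forms an insoluble salt with dodecyl sulfate. Ethanol precipitation is the easiest way, as guanidine hydrochloride stays dissolved.

1. Mix 25 µL of sample with 225 µL of cold absolute ethanol and leave at −20 °C for at least 15 minutes, or an hour for dilute samples.
2. Spin at about 15,000 g for 10 minutes at 4 °C and remove all the supernatant. Point the hinge outwards so you can locate an invisible pellet.
3. Wash with 250 µL of cold 90% ethanol and spin again.
4. Air-dry briefly, since overdried pellets redissolve poorly.
5. Dissolve in 1× reducing loading buffer and heat at 95 °C for five minutes. For stubborn pellets, include 8 M urea and warm only to 37 °C.

For very dilute fractions, dilute at least fivefold with water, add TCA to 10%, leave on ice for 30 minutes, spin and wash twice with cold acetone. If the loading dye turns yellow, add a microlitre of 1 M Tris base.

Concentrated fractions can simply be diluted to about 0.1 M guanidine with 8 M urea before adding loading buffer. If you run these gels routinely, consider solubilising in urea, which needs no cleanup.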